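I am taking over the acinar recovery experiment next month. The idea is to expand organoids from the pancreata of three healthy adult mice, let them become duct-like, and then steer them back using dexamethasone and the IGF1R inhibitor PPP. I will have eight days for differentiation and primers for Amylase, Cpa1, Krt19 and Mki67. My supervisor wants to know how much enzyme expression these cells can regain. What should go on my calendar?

Ordinarily I would make one differentiation medium and feed it until harvest, but here that would sacrifice the strong late induction I am supposed to measure. Once day 4 has passed, dexamethasone holds down both Amylase and Cpa1 mRNA, and PPP holds down Amylase. So I need two bottles and a firm date for switching.

First comes expansion. I will seed acinar clusters instead of single cells and use an early passage, as both help recovery. They will grow with 50 ng/mL EGF, 4 µM CHIR-99021, 0.25 µM CP-673451, 0.5 µM A83-01 and 10% R-spondin1 conditioned medium. Growing them in 10% serum or EGF plus bFGF instead would leave them poorly able to recover.

Next I will mix a base without EGF. It takes Advanced DMEM/F12, B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine, 1 mM nicotinamide, 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib.

Bottle one is that base plus 10 µM dexamethasone and 0.2 µM PPP, and it covers days 0 to 4. Bottle two is the base by itself, nicotinamide and all, and it covers days 4 to 8.

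I will collect RNA at the start and on day 8, and score each mouse on Amylase and Cpa1. Krt19 and Mki67 would go down on either schedule, so I cannot take them as evidence of maturation. Even a good run will give only partial recovery.

Why do the drugs become a hindrance? Perhaps the signals that launch the change oppose enzyme expression once the cells are acinar. Perhaps long exposure simply stresses or kills cells. I can leave that open, since removal works at these doses regardless. Four days may not be the optimum, but it is known to work. I am booking the hood for a complete medium change on day 4.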